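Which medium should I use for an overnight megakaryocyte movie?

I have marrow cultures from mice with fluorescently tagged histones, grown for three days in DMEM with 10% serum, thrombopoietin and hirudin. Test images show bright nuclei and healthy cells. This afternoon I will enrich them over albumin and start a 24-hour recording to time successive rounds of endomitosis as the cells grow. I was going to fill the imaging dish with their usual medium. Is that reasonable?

Yes, use their usual medium. Keeping serum becomes a drawback when you want as many cells as possible to form proplatelets within a day. For that purpose, you mature them in serum and remove it directly after the gradient, which works even without hirudin, apparently through G1 arrest. Reports vary between laboratories, so anyone trying it should compare both media side by side.

You are timing endomitosis, however, which requires cycling cells. Arresting them would interfere with the events you want to film, so leave the serum in and start recording.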